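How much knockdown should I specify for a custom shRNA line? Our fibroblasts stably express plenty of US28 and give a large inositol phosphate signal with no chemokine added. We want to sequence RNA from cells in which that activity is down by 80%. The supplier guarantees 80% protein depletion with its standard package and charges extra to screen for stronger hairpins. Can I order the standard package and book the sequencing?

Hold the booking, because that package could leave roughly three quarters of the activity. US28 behaves as though it has a large receptor reserve even without ligand, probably because a small amount nearly saturates the pathway.

Work backward from the signal you need. With S as the fraction of signal left and R as the fraction of protein left, S = R(1 + K)/(R + K) rearranges to R = SK/(1 + K − S). K is the relative expression giving half the plateau signal, and 0.1 is a reasonable first guess. Your target of S = 0.2 gives R ≈ 0.02, so you need about 98% depletion, possibly more.

That K rests on little evidence, and the formula may underestimate activity at very low expression. Before sequencing, test hairpins of varied strength, quantify protein against a lysate dilution series, and measure inositol phosphates with the parental fibroblast background subtracted. Select the line by its signaling, since even a blank lane can conceal substantial activity. If complete loss would answer your question, order a knockout.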